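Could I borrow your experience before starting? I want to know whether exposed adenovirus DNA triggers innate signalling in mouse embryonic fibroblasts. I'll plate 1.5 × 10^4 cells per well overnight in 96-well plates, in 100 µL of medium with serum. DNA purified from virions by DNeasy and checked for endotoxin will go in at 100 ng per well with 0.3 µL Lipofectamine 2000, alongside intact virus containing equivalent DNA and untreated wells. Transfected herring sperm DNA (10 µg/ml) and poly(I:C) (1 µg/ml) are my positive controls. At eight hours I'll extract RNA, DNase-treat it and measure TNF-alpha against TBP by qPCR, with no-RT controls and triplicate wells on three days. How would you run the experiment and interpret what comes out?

I'd run it essentially as planned, and read a reproducible TNF-alpha rise with transfected viral DNA as innate sensing of that DNA.

Could the Lipofectamine produce the rise itself? Cationic lipids can stress cells, particularly at high doses or over long exposures, but 0.3 µL is an ordinary amount for this well size, in serum, for only eight hours. I'd expect little TNF-alpha from that compared with the response to 100 ng of transfected DNA. A few lipid-only wells would document this, though I doubt they'd alter your conclusion. Your endotoxin check, DNase step and no-RT controls already cover contamination.

I'd normalise to TBP, express results relative to untreated wells and treat the three days as your replicates. Herring sperm DNA tells you whether these cells can sense DNA, and poly(I:C) whether they can induce TNF-alpha through RNA sensing, so a negative viral DNA result means something only if the herring DNA works. If purified DNA outperforms intact virus, that fits the capsid normally keeping the genome away from cytosolic sensors.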